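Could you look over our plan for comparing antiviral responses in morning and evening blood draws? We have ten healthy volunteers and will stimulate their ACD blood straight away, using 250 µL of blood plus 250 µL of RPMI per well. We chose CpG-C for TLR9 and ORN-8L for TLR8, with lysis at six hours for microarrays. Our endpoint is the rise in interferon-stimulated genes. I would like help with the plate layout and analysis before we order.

Add R837 or R848 and base your interferon endpoint on that arm. Your present agonists are both oligonucleotides, and in diluted ACD blood at six hours their likely output is IL-1/NF-κB inflammation, possibly without any interferon signature. Their reputation comes from receptor biology and purified mononuclear cells (PBMCs). As designed, you could end up comparing two baselines. R837 and R848 are small molecules that do elicit interferon in this preparation, although R848 is inflammatory as well.

I would then proceed in this order.

1. Rewrite the hypotheses by ligand chemistry and sample type. Keep CpG-C and ORN-8L as inflammatory arms. If your question specifically concerns TLR9-driven interferon, plan that part in PBMCs.

2. Test my advice on a few volunteers. The supporting evidence is narrow, and not every lab sees this pattern. Try a range of doses of each oligonucleotide on blood and PBMCs from a single draw, and restore its interferon endpoint only if the blood shows one.

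3. Give every draw an unstimulated well, an R848 well and a recombinant IFN-α well. The last two establish that the sample can produce interferon and respond to it.

4. Report two numbers per well. One is the percentage of IL1B, IL1A, IL6, TNF, CCL3 and NFKBIA that rise at least twofold over that draw's unstimulated well. The other is the equivalent for IFIT1, ISG15, MX1 and RSAD2. Retain the fold changes for your time-of-day comparison.

5. Read the controls before discarding a vial. When they work and an oligonucleotide gives interferon in PBMCs alone, the blood matrix is the leading suspect, although you won't know whether plasma, citrate or cell composition is responsible. Flow cytometry helps too, since CpG-C can still activate B cells in blood.

6. Confirm that both stocks are free of endotoxin before attributing inflammatory genes to them. Showing dependence on the intended receptors would take a separate experiment.

Repeat the pilot if you move to heparin, add a delivery reagent or incubate overnight.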